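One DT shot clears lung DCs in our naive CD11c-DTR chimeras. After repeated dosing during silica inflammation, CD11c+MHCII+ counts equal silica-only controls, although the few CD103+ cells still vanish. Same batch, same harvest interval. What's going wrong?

Most likely DT still works, since CD103+ cells vanish, but your gate now contains other cells.

- CD64+ inflammatory DCs, often monocyte-derived, are my best bet. They can rise above control levels and hide cDC loss, even in a CD11b+ gate. To check this holds with silica, count them separately from CD26-high CD64-negative cDCs, then judge depletion on absolute numbers of XCR1+ cDC1s and Mgl2+ (CD301b+) cDC2s.
- Activated alveolar macrophages raise MHCII, and any surviving wild-type host cells resist DT. Check Siglec-F and your congenic marker.
- Neutralising antibodies are less likely, but worth considering beyond two weeks of dosing.

Run that panel on silica mice with and without DT, about 12 hours after dosing and at your usual interval. If both cDC subsets stay low, depletion is working despite the flat total. Loss followed by rebound means replacement, while persistence suggests resistance, so check donor origin and DTR-GFP. If Mgl2+ cDC2s rebound, dose more often within your protocol. For cDC-specific depletion, use Zbtb46-DTR chimeras.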